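A cargo transport assay is meant to reveal whether cells need a given export protein. Depleting SEC23A, however, barely slows cells making little cargo, probably because a related protein copes. Heavily loaded cells show the defect clearly.

A hibernation study is meant to capture torpor. Syrian hamsters with ample food can spend months in cold and short days without it, because shortage is a strong trigger. In both cases, an undemanding test misses something real.

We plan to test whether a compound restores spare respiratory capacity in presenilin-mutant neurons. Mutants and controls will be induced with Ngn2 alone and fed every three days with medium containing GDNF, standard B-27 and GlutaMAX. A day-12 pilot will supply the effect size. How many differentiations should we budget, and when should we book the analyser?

The budget rests on a gap measured early and under little strain, when differences tend to be smallest.

- **Hidden property:** lost export capacity, or the ability to hibernate, corresponds to mitochondrial vulnerability.
- **Easy conditions:** light cargo or ample food corresponds to B-27's antioxidants, which probably absorb oxidative stress.
- **Short observation:** a brief hamster study corresponds to stopping at day 12.

The pilot could leave no deficit to rescue, however many replicates follow. Unlike the hamsters, though, the neurons need no shortage of fuel, so keep assay glucose at 10 mM.

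Antioxidant-rich medium can mask the loss of spare capacity. Base the pilot on 2% B-27 minus antioxidants from day 5, for all lines. Book days 12 and 20, since Ngn2 alone may need the later date, whereas adding miR-9/9* and miR-124 can expose the deficit by the earlier one. Findings elsewhere are mixed, so include complete B-27 wells and confirm the gap before calculating replicates from its size and variability.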